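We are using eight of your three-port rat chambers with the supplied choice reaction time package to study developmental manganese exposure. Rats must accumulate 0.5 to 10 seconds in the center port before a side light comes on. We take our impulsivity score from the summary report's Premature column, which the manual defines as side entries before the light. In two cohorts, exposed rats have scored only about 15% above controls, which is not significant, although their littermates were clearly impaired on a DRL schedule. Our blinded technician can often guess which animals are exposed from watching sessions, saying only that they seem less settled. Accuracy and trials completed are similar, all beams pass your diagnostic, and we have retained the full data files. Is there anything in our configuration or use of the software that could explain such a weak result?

The likeliest explanation is that the Premature column misses the behavior your technician sees. Because center time accumulates, a rat can withdraw and return repeatedly, yet score no premature responses unless it enters a side port. These premature initiations cost little effort and are often several times more frequent than side entries, so they can reveal a difference that column misses. I would check the following, in order.

1. In your full data files, classify each center exit before the light as a quick return or a side entry. Calculate each per trial, excluding correction trials, along with median hold bout duration. Set cutoffs for beam flicker and prolonged disengagement from the gap durations, blind to group. Check them against video, since aggressive filtering erases real initiations. More initiations with similar side entries would support this explanation.
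2. Split both measures by required hold. Short holds rarely challenge a rat, so session totals can dilute an effect above about 4 seconds.
3. Check the analysis. Use trial-level mixed models with an exposure by hold interaction and rat and litter as random effects, and inspect the confidence interval, since your 15% may simply be imprecise.

Define the new measures before comparing groups, and report them alongside side entries, as exploratory until confirmed in another cohort. For that cohort, keep the cumulative hold and name initiations as a main outcome in advance. Ending trials at the first exit would remove the repeated withdrawals you want to count.

If initiations are also similar, score blinded video for turning and fidgeting. If they are higher, measure activity separately, since hyperactivity could contribute. The difference between tasks could also be real, since DRL depends on timing without a cue.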